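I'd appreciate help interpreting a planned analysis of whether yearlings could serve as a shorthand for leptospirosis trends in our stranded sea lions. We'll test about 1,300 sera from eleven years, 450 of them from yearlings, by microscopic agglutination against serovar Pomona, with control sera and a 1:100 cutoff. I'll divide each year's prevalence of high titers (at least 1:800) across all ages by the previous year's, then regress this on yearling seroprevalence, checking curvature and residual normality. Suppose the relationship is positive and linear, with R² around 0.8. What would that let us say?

Yearlings supply about 35% of your sera, so they contribute both to the predictor and to the numerator of the all-ages ratio. The first thing to ask is whether that overlap could manufacture the fit.

Suppose there were no real changes between years, only sampling noise. A subgroup making up 35% of a sample would share roughly 35% of its variance with the total, assuming similar prevalence across ages. Dividing by the previous year's value adds independent noise and roughly halves that, and using different titer cutoffs for the two variables weakens it further. The expected R² from shared sampling error is therefore roughly 0.2 or less, far short of 0.8. When prevalence really swings between outbreak and quiet years, that error accounts for a smaller share still.

Real changes among yearlings also feed into the total, but that is legitimate for your purpose. You want a subset that tracks the whole stranded population, and yearlings are part of that population. Their inclusion would need separate treatment only if you were claiming to predict infection specifically in older animals.

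The relationship also makes biological sense. Yearlings have had little time to be exposed, so their antibodies mostly reflect recent transmission, as high titers do across all ages. Eleven years give you ten ratios, so report the slope with its confidence interval and treat 0.8 as an approximate figure.

You could say that yearling seroprevalence is a good shorthand for year-to-year change in high-titer Pomona prevalence among your stranded sea lions, accounting for about 80% of the variation in that ratio over the study period. Higher yearling seroprevalence goes with larger ratios, and the point where the fitted line crosses a ratio of 1 estimates the yearling seroprevalence that separates declining years from rising ones.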